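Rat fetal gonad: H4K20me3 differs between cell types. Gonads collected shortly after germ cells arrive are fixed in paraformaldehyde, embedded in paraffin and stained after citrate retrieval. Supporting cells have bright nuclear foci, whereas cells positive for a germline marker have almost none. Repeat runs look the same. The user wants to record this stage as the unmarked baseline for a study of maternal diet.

**Possible cause.** The germ cells may still carry the mark. In mouse gonads at day 11.5, routine fixation can make reduced H4K20me3 look absent while somatic cells stain normally. Bright neighbours therefore cannot validate the negative.

**What to avoid.** Do not assume overfixation and shorten the fix. Additional fixation preserves the mouse signal, whereas citrate retrieval alone does not prevent the false loss.

**Remedy.**

1. Post-fix sections on the slide for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, and rinse in PBS before blocking. Keep heat retrieval for paraffin, but omit it if you use cryosections.
2. Stain an adjacent section post-fixed for only ten minutes at room temperature, and image both identically.
3. Dissociate fresh gonads and dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2. Stain these nuclear spreads for the mark and a germline marker.

**Decision.** Record absence only if extended fixation and spreads agree. These conditions come from mice, so compare the preparations in rat before adopting one.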